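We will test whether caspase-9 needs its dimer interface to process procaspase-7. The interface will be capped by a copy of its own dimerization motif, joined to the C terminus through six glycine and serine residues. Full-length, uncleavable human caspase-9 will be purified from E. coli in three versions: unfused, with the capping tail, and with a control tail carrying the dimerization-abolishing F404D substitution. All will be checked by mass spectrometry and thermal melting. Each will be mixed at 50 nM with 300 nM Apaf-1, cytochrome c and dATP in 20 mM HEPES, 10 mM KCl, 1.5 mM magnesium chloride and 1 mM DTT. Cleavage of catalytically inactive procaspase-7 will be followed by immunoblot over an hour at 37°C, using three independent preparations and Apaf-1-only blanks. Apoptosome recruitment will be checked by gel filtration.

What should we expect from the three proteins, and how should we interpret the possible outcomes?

The unfused protein should cleave procaspase-7, and the capped one should be inhibited if the interface is needed and the tail docks. The control is harder to predict. Does a substitution that abolishes dimerization also abolish binding in this new setting? In a mutant homodimer both partners are damaged, whereas this tail faces an intact site and is tethered beside it. For illustration, with an effective concentration of 10 mM, weakening the dissociation constant from 10 µM to 1 mM would still leave about 90% of sites covered. I don't know the real values, but the F404D tail could inhibit as fully as the native one, with normal mass, melting and recruitment.

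I would add a scrambled tail with the same linker and composition, moving the contact residues out of register, and assay it alongside the others. If the native tail inhibits while the scramble matches unfused enzyme, the block is specific, although the interface's partner remains unidentified. Inhibition by the F404D tail would then suggest residual binding.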